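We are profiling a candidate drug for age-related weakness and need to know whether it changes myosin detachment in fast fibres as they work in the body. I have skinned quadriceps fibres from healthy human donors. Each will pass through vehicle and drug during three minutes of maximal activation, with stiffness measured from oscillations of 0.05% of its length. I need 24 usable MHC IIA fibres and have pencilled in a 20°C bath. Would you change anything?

Run the assay at 37°C, since cooling can alter or even reverse a kinetic response. Fix the fibre ends with glutaraldehyde, clip onto the fixed regions, and give one maximal activation at 15°C before relaxing and warming. Handled this way and barely stretched, supposedly heat-sensitive IIA fibres usually last the three minutes, with roughly one in twenty excluded. Test 24/0.95, rounded up to 26 IIA fibres, or 28 to cover 12% losses. That estimate has a narrow basis and does not cover your drug, so compare tension before and after each sweep and reject drops above 10%.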